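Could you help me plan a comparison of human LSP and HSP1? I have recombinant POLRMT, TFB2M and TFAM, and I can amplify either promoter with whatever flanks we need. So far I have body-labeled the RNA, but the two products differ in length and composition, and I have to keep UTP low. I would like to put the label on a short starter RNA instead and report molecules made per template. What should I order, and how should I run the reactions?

The LSP transcript begins with a run of three identical bases, and base pairing is a poor guide to what primes there. Order the RNA trinucleotide matching +1 to +3, to be used with a labeled 5′ phosphate. This homopolymer supports efficient run-off and also works at HSP1.

The customary dinucleotide is the one that slips. It can also take up the +4 nucleotide prematurely, giving a dead-end trimer. Buying that +2 to +4 trimer for its apparent anchor won't help, because it primes poorly. Either choice should understate promoter strength, though the size of the loss is unknown.

1. Make the templates. LSP needs about 50 bp upstream. Give HSP1 about 115 bp upstream and at least 95 bp downstream, since a short downstream arm can roughly halve its apparent TFAM activation.
2. Check the primer on each template, because the primer ranking is qualitative and comes from LSP. The repeated nucleotide alone should produce no ladder. In a separate tube, the +4 nucleotide alone should efficiently add one base.
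3. Supply all four unlabeled NTPs and verify run-off length by denaturing PAGE. A one-base extension could still be a dead end.
4. Begin with roughly 100 nM template and 1 µM each of POLRMT and TFB2M. Raise the primer until yield levels off, keeping it in excess over product.
5. Titrate TFAM separately for each promoter, as too much inhibits. Bracket 300 nM for LSP and 1 µM for HSP1, allowing for shifts with template length.
6. Stop reactions during the linear phase, usually at 5–15 minutes, and keep unextended primer on the gel.
7. Calculate transcripts per template as total primer concentration × run-off counts ÷ total lane counts ÷ template concentration.

The result covers primed RNA only. Expect roughly 5–10 transcripts per template from activated LSP.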